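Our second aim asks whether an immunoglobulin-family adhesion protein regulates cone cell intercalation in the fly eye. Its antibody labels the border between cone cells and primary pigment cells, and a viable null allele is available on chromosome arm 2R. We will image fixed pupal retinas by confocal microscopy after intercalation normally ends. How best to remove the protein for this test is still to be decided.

Review: Bear in mind that you are studying a tug-of-war between connected parts. Slackening every side at once may leave the result intact, while slackening one side can reverse it. An experiment that removes a component everywhere can therefore understate its influence.

In your system the sides are the junctions within and around the cone quartet. Homozygotes might look normal and persuade you to close this aim prematurely. Roughest mutants give that misleading result, probably because adhesion stays balanced, although your protein may differ.

I recommend testing unequal neighbors directly, with small, marked FLP/FRT clones of your null. Genotype all four cone cells and both primary pigment cells, since a protein at the outer border can affect a central junction where it is undetectable. Keep separate tallies for mutant cells that lose contact, gain contact or enclose the quartet, subdivided by one or both of each pair. Compare defective fractions with neighboring wild-type ommatidia and homozygotes, and call the protein dispensable only if well-sampled classes are all normal.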